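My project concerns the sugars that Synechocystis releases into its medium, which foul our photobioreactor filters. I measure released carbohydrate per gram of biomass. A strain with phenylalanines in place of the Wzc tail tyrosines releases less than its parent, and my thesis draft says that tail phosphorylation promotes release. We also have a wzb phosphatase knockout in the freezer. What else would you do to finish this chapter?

Hold that sentence until you have tested Wzc with its tail intact. Tail hydroxyls can help fasten the oligomer together, and substitution can undo that fastening much as phosphate does. Your mutant could therefore be imitating the phosphorylated state.

Thaw the knockout, and replace Wzc's catalytic Walker A lysine with alanine in both it and the parent. Measure carbohydrate from all four. Your claim is supported if kinase inactivation reduces release and phosphatase loss increases it. The opposite pattern means phosphorylation restrains release. Expect the two inactive strains to agree if Wzb simply counters Wzc.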